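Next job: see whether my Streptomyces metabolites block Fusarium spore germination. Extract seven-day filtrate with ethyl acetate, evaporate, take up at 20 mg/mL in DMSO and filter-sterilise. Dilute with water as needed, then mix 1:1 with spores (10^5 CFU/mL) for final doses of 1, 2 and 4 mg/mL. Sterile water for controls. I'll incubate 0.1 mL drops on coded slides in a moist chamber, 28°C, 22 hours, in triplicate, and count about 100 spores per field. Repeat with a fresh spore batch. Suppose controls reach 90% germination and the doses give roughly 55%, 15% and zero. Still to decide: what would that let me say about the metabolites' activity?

I couldn't credit the inhibition to the metabolites. That result would show only that extract plus DMSO blocks germination.

Could the solvent alone do this much? Starting from 20 mg/mL in neat DMSO, final doses of 1, 2 and 4 mg/mL contain 5%, 10% and 20% DMSO, while my controls contain none. Fungi generally tolerate about 1%, but several percent can slow germination, and 10–20% for 22 hours should inhibit it strongly or stop it. Because solvent rises in step with extract, DMSO could produce the whole 55%, 15% and zero series. Coded slides and a fresh spore batch would simply reproduce the confounding.

I'll change the design before running it. I need a stronger stock or lower doses, with DMSO held at 1% in every drop. A 100 mg/mL stock, if it dissolves, allows doses up to 1 mg/mL, and my present stock allows 0.2 mg/mL. I'll run a 1% DMSO control beside the water, confirm that it germinates well, and count only inhibition relative to that control as extract activity.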